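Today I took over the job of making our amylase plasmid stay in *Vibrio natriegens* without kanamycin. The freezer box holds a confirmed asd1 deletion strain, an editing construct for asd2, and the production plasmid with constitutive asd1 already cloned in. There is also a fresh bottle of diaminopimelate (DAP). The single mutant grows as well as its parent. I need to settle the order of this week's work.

I must transform with the production plasmid before deleting asd2. The single mutant thrives because Asd2 still works, and once that goes, bottled DAP probably will not save it, perhaps because it cannot get in. I will check that the plasmid is compatible with the editing construct and lacks its guide target and arms, select for both, and confirm the deletion by external PCR and sequencing. As the warning comes from only one background, I will also try an empty-vector edit on DAP.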